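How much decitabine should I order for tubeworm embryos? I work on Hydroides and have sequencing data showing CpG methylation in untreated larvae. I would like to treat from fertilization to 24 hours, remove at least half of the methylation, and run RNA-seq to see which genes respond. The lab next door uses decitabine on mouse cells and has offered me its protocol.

Order several inhibitors, since even related species respond differently to cytidine analogs. Decitabine stops the first division in Owenia, another annelid, while 5-azacytidine harms its embryos without measurably demethylating them and zebularine lowers methylation only slightly. In Nematostella, all three are toxic, yet GSK-3484862 removes most methylation without visible harm. It still needs testing in annelids, so run it at about 5 µM beside zebularine (10, 25, 50 and 100 µM) and solvent controls. Measure methylation directly in three or more crosses. Drop the halving requirement, and plan around whatever reproducible loss leaves the body plan intact.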